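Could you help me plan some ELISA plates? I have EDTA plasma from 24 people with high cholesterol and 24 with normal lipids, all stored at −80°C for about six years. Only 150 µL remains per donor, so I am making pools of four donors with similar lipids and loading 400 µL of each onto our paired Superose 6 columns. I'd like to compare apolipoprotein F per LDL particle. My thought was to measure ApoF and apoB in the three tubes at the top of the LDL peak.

Budget for more wells, because after six years most of the ApoF you want will be in later tubes. It separates from LDL during frozen storage and elutes around 96 kDa, so your three tubes could read almost blank in both groups.

Measure lipids before filtering at 0.45 µm, then collect 1 mL fractions. Assay ApoF continuously from before LDL until albumin has passed, using cholesterol and size standards as landmarks. Cut the profile at its valleys and sum concentration times volume within each peak.

Your ratio is **(moles of ApoF at LDL + moles at 96 kDa) ÷ moles of apoB in the full LDL peak**. Using apoB from just three tubes would inflate it. The 470 kDa HDL-associated peak appears to stay put, so use it only when checking recovery against whole plasma, which should exceed roughly 90%.

Each pool counts as one replicate, giving you six per group. Present the ratios as reconstructed, since validation is limited, and include a fresh sample to verify that it has no 96 kDa peak.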